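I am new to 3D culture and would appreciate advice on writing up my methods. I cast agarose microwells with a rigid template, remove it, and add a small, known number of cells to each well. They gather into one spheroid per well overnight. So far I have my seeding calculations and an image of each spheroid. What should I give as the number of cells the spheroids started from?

Images like yours arise when cells sink past the well walls and those that reach the bottom cluster together. Template removal can leave those walls rough enough to intercept cells, even on non-adhesive agarose and with a polished template. Up to about half may be held back, most for days, without spoiling the spheroid's appearance. Your seeding figure is therefore a maximum.

Count about ten dispenses from a stirred suspension to learn what you deliver. Then, crucially, pick a starting time and inspect several wells from each casting all the way from the opening to the base. Subtract the cells outside the aggregate from those delivered, and compare the answer with nuclear counts in a few early aggregates. If essentially none are outside, the delivered count will do.

Publish the seeded and measured values separately, giving standard deviation, well number and time. Typical losses are not well established, so do not apply an assumed percentage. If you cannot check, give cells seeded per well and say that incorporation went unmeasured.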